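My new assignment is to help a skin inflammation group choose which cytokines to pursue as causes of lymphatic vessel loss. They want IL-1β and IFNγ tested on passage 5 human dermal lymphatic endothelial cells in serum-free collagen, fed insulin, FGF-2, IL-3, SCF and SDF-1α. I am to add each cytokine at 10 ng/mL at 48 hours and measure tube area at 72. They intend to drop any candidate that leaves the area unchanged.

I need tubes before I can measure their loss, and this feed alone gives mostly cords that appear to fall apart. From the moment the gels set, I will therefore include 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. That produces open, branched networks in two to three days. Factors and drugs will stay in at the 48-hour change, and some gels will remain unstimulated. My positive control will combine 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin.

The rule for dropping candidates needs care. IFNγ causes regression within a day despite the drugs, whereas this dose of IL-1β causes none that is detectable. Receptor expression might be low, or the drugs might mask a response, since they protect blood endothelial tubes from IL-1β.

I will therefore withdraw the drugs from extra gels at 48 hours and compare them with and without cytokine. That tells me something only if the unstimulated tubes survive withdrawal. Every gel will start on all four drugs, and I will call no candidate inactive until I have checked for masking.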